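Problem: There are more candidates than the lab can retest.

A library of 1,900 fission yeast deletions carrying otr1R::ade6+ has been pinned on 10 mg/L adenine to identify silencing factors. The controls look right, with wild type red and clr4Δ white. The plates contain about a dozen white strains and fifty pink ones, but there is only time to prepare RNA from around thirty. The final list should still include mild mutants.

Likely cause: Intermediate colour is a weak guide to silencing, perhaps because unrelated deletions also change pigmentation. Keeping only the whites would find strong defects but sacrifice mild ones.

Remedy: Let growth without adenine decide. Repin the whole library, four spots per strain, on adenine-free PMG with the other required supplements. Add wild type, clr4Δ and sir2Δ, and make a copy with adenine to reveal sick strains. Allow roughly five days at 32°C, until sir2Δ pulls ahead of wild type.

Assign 1 for strong growth, 2 for intermediate growth, 3 for a slight gain and 4 for wild-type growth. Retain all of classes 1 and 2, even those that were red, and do not fill spare places with pinks. Class 2 is where the benefit lies, with something like four times the pink class's proportion of known silencing genes.

Check: That estimate rests on little evidence, so tally known genes over total strains for each class, extending the list until they stop appearing. Verify deletions by PCR and look for at least doubled native centromeric RNA. Retest negatives with ura4+ at the same site to expose adenine-specific effects.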